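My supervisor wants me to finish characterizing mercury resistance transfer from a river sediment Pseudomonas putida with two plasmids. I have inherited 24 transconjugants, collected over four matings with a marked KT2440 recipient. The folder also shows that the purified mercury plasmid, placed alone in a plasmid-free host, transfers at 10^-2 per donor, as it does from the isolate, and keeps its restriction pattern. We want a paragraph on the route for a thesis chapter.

All these colonies come from one recipient, so I should consider whether that limits the answer. It can when a marker barely transfers, at roughly 10^-7 per donor or below. The survivors may then be fusions or transpositions, and the recipient may determine which kinds appear. That would call for spreading the picks over several strains, then mating each product again from a common host.

The purified plasmid result removes that concern. It already moves efficiently with no other plasmid present, it stays intact, and its rate accounts for the rate from the isolate. There is no rare intermediate step to uncover. KT2440 alone will do.

I will run PCR for merA and both replicons on the 24 colonies, then digest plasmids from one colony per mating beside the purified reference. Findings on recipient effects vary among laboratories, so I would rather verify my own material on that gel than lean on a general rule. Provided the patterns match, my paragraph will describe conjugation of an unchanged, self-transmissible plasmid and note any cotransfer of the second one.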